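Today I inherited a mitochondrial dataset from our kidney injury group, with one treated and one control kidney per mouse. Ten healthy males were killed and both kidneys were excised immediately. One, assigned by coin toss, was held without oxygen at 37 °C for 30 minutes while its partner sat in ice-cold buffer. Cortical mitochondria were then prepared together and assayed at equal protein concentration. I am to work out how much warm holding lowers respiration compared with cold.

I will start by taking warm minus cold within each mouse, since pairing removes much of the variation between animals.

Is the partner kidney a fair reference? I would worry if one ureter had been tied for two weeks in a living mouse. The other kidney would then have carried extra filtration and shared the animal's injury signals, and its mitochondria could be impaired as well. Subtraction would hide that common damage, and I would need sham-operated mice. But these kidneys left healthy animals before treatment began. With no circulation connecting them and no filtration to take over, warming one cannot have affected the other. The ordinary paired analysis is right.

So I will average the technical replicates, plot the ten differences and report their mean with a 95% confidence interval, using a paired t test if the distribution looks reasonable. Each substrate gets its own estimate. If an interval is narrow and close to zero, I can say that warm holding made little difference to that rate relative to ice.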